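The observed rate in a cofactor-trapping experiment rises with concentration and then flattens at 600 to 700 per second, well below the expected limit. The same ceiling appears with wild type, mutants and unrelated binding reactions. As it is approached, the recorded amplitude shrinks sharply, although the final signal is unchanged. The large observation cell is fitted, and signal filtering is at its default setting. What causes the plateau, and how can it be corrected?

The plateau is instrumental, since unrelated reactions share it. The likeliest cause is the dead time of the large cell, with the electronic filter possibly contributing. At 650 per second the half-life is about 1 ms, so a 2 to 3 ms dead time hides roughly 75 to 85 percent of the change while leaving the endpoint intact. The remaining tail is easily distorted by mixing and filtering, and a time constant near 1.5 ms would itself impose this ceiling.

1. Test the filter first, because that takes only minutes. Turn it off or set it to 0.1 ms or less, and repeat a plateau concentration. If the rate rises, filtering was limiting. Recover signal quality by averaging five to ten shots.
2. Fit the smallest cell, which typically brings the dead time to about 0.5 to 1 ms. Both the amplitude and the measurable rate should increase.
3. If the ceiling persists, check the drive pressure against the manual's value for that cell, purge bubbles, and make sure the shot volume fully clears the old solution.
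4. Measure the dead time using N-acetyltryptophanamide with N-bromosuccinimide for fluorescence, or dichlorophenolindophenol with ascorbate for absorbance. Plot the natural logarithm of observed amplitude against rate, and the slope is minus the dead time. Trust rates only over the range where they remain linear with reagent concentration.
5. Repeat the trapping series with several hundred points in the first 10 ms. Fit only data collected after flow stops, and check that the amplitude extrapolated to the true mixing time matches the total change.

If the reaction still outruns the instrument, cool to 5 to 10 °C and compare all the proteins there, or use continuous-flow mixing if the original temperature matters. Until then, report the limiting rate only as faster than about 600 per second, and leave the plateau points out of any saturation fit.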